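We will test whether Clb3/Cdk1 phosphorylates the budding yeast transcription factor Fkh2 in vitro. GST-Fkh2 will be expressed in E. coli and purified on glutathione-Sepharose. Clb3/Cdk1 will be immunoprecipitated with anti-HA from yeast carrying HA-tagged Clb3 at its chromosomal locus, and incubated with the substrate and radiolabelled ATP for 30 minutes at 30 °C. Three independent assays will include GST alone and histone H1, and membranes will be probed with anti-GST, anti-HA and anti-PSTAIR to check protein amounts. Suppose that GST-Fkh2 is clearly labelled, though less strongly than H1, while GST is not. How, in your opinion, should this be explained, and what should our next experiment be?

The unlabelled GST tells me that the phosphate is very probably on Fkh2, and the labelled H1 tells me that the beads carry active kinase. Weaker labelling than H1 doesn't trouble me, since H1 is an excellent Cdk substrate and is often present in greater molar amounts. The bacterial Fkh2 preparation is also unlikely to bring its own kinase activity.

What I need to weigh is whether another yeast kinase came down with the beads. GST alone can't exclude that, because it may simply lack suitable sites, and anti-PSTAIR shows that Cdk1 is present without showing that it did the work. To overturn the reading, though, a contaminant would have to supply most of the Fkh2 signal. In a well-washed immunoprecipitate, the targeted cyclin complex should be strongly enriched over stray kinases, and Fkh2 has multiple Ser/Thr-Pro sites, including full Cdk consensus motifs, and is an established target of Clb/Cdk1 activity. Some background is plausible, but I think it is less likely to account for a clear band. That judgement would change if an untagged precipitate labelled Fkh2 comparably.

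My reading is therefore that Clb3/Cdk1 most likely phosphorylates Fkh2 directly in vitro, which doesn't yet establish that it does so in cells or that Clb3 is the preferred cyclin. To secure the attribution, I would next run an untagged-strain precipitate alongside Clb3-HA complexes from a cdc28-as1 strain, with and without 1-NM-PP1. I expect little labelling with the untagged material and a sharp fall with the inhibitor, which would also address any kinase bound specifically to Clb3. I would then map the sites by mass spectrometry, confirm that alanine substitutions reduce labelling, and examine those sites and CLB2 transcription in synchronised wild-type and clb3Δ cells, allowing for compensation by other Clb cyclins.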